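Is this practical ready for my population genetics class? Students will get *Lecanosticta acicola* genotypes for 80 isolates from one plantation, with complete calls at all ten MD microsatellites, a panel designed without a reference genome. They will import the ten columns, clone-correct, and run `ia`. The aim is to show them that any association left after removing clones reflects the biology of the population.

Missing data often spoil such exercises, but your calls are complete. What the exercise takes on trust is that differently labelled variables are different things. Where two labels cover one object, their values go together automatically, and a randomisation that pulls them apart sets a baseline that is too low.

Here the labels are marker names, assigned with no map to show whether they cover the same DNA. Shared DNA is inherited as a unit even under random mating, and it remains in every row after duplicate isolates are deleted. Your students could therefore credit clonal reproduction with an excess in r̄d that belongs to the panel.

The reference assembly shows that this applies to your file: MD11 sits within MD1, and MD6 and MD10 overlap. The ten columns amount to eight independent loci at best.

Add a step straight after import, in which students drop one marker from each pair. They should then recompute the multilocus genotypes, check that the accumulation curve levels off, clone-correct, and test with 999 permutations. Give half the class MD1 and MD6, and the other half MD11 and MD10, each with the remaining six markers. The two halves should reach the same conclusion.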